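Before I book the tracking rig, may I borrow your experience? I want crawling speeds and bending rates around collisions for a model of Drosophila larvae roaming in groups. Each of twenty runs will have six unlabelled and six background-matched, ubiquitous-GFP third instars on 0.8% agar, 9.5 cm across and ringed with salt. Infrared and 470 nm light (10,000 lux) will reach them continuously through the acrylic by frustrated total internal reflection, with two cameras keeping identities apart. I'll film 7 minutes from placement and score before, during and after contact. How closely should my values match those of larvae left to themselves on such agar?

Let's start with why this imaging normally leaves behaviour alone: larvae effectively cannot see infrared. Once we add 470 nm, we lose that property. Bolwig's organs are very sensitive to blue, and intense blue can also recruit body-wall nociceptors.

Could total internal reflection keep the light away from them? It escapes into the larvae where they touch the agar, which is how we excite their GFP. Hundreds of lux can drive avoidance, so even a tenth of our 10,000 lux would matter. We may get some adaptation, but we film from placement, including the strongest response, and offer no dark refuge. Both genotypes see the light, so their agreement would not reassure us. The salt ring matters much less, since it diffuses only a millimetre or so during filming.

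We should therefore not expect a close match. We would be measuring light-stimulated larvae, probably with more head sweeps and turns and altered speeds, especially early on. Collision responses may shift too, so subtracting the pre-contact baseline won't reliably correct them. For the model, we should record in infrared alone after a few minutes of settling, then compare with blue-lit runs to measure the offset before trusting the GFP-resolved contact values.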